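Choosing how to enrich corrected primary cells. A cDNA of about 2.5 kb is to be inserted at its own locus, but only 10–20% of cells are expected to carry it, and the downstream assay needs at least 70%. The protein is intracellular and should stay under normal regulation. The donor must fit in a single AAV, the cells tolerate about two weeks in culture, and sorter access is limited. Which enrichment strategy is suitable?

I would use a promoterless, 2A-linked surface tag and magnetic enrichment. Truncated NGFR is the usual choice. Expression then depends on the endogenous promoter, and you avoid both the sorter and an internal promoter that could disturb regulation.

It just fits. The cDNA (2.5 kb, without its stop codon), 2A-tNGFR (about 0.9 kb), polyA (0.2 kb), two 350 bp arms and ITRs total about 4.6 kb against a 4.7 kb limit. The smaller RQR8 tag, selected with CD34 beads, saves roughly 0.4 kb, provided your cells are CD34-negative. Check that the protein tolerates the residual 2A peptide on its C terminus, and recode the cDNA to prevent recutting and unwanted recombination.

Stain around day 4 or 5, then enrich with anti-CD271 beads. From 10 to 20%, two successive columns should usually exceed 70%. Remove dead cells first, budget for losing half the positives, and confirm purity by flow and in-out ddPCR. That leaves about a week for recovery and the assay.

The main limitation is locus strength, so pilot the tag's brightness. If it is dim, use one booked sort. If the gene is silent in these cells, you will need a short promoter such as EFS driving the small tag. At some loci such a cassette can shut down the upstream cDNA despite an intervening polyA, so you could enrich cells that never make the protein. Pilot that design in cells lacking the protein, and stain for it under conditions that turn the gene on. Linked puromycin resistance suits dividing cells with a well-expressed locus, but costs viability.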